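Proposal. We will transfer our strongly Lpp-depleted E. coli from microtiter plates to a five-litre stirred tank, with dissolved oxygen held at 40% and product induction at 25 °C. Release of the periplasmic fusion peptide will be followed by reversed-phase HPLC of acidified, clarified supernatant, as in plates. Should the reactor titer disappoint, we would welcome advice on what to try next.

Review. Poor aeration is the usual suspect at scale, but your oxygen control covers it.

I am more concerned that an extraction proven on one kind of sample is being trusted on another. Agents appear to fail when their target is sheltered. Active antibiotics can look useless against biofilm in implanted catheter tubes, probably because tissue plugs the openings.

Here the shelter is probably shed outer membrane vesicles, which would keep acid from extracting the peptide. In strongly depleted reactor cultures, HPLC can miss nearly all of it despite clear spike peaks, so you might redesign a successful process.

Before changing the culture, heat untreated, unfiltered supernatant in SDS sample buffer. Run dilutions on a Tricine gel beside purified standards and a preinduction sample, and quantify the intact Coomassie band. Use those titers until HPLC matches them throughout a reactor run.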